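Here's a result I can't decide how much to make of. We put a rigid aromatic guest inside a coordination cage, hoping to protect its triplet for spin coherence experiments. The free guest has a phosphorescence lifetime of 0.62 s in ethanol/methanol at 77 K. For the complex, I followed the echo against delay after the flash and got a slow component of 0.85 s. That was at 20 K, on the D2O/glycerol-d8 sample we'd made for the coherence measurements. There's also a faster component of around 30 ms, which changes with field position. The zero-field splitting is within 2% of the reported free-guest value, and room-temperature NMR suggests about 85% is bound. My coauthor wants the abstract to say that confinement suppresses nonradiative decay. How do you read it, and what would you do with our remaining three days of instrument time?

I wouldn't make that claim yet. Cooling or solvent deuteration could each explain the increase. The rates differ by only about 0.4 s⁻¹, and deuterating just the glass might remove that much, though the size for your guest needs measuring. An echo decay at 20 K also mixes sublevel decay with spin-lattice relaxation, so it needn't match a phosphorescence lifetime. The field-dependent 30 ms component is probably that relaxation. The splitting suggests a largely unperturbed triplet but doesn't establish binding in the glass.

Spend day one measuring phosphorescence of free and caged guest in the same deuterated glass at 77 K, diluting to avoid aggregation. An identically prepared pair in H2O/glycerol will test the isotope effect. Compare yields too, since slower radiative decay also lengthens lifetimes. On day two, compare the deuterated pair's Hahn echo decays and flash-delay curves at 20 K at matching field positions, since coherence is your real aim. Keep day three for fresh preparations.

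If the difference disappears, say that the complex retains a long-lived triplet.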